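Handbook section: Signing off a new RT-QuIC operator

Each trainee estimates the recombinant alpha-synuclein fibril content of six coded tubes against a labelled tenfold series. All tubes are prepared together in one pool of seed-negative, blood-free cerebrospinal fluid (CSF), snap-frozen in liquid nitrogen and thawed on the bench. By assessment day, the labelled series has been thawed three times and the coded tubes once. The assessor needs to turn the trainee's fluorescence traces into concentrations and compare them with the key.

Use an ordinary lag calibration for this assessment.

Unequal thaw counts matter when fibrils have been diluted in water. Freezing can then shorten lags, most strongly at low concentrations and further with repeated cycles, so reused standards would make the coded tubes read low. Our tubes are made up in CSF, where seeds show no obvious change through five such cycles. They also share one pool, so any speeding or slowing by the fluid applies to both sets.

1. Load the labelled series and coded tubes on one plate in replicate, using equal volumes. This gives every well the same substrate, temperature and proportion of CSF.
2. Include unseeded wells containing the same pool. These must stay flat, because spontaneous aggregation could be mistaken for a weak seed.
3. Run for the time normally needed by the weakest standard in this pool. Stopping sooner would lose the bottom of the curve.
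4. Score lag blind, taking the last reading before the signal leaves baseline. A fixed rule keeps expectations from influencing borderline traces.
5. Plot lag against log10(concentration) and fit lag = a − b × log10(concentration) where the points are approximately straight. The value b is the number of hours added by each tenfold dilution.
6. Calculate each coded tube as concentration = 10^((a − lag)/b), with no adjustment for thaw count. Mark lags outside the fitted range as unquantified, since the line may not hold there.
7. Compare the estimates and replicate scatter with the key and the lab's acceptance limits. If the trainee misses, review pipetting, mixing and scoring as you would for any other assay.

The evidence for stability in CSF is limited and does not cover prolonged storage. Keep entering the standards' lags on the routine control chart, where any drift will show.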